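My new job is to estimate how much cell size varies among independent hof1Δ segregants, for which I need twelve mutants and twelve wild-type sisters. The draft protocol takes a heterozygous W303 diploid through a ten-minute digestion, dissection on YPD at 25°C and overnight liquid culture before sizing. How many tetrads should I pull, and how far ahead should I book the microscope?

On paper, each tetrad supplies two mutants. That arithmetic assumes that a frail genotype survives on the standard medium so long as it is kept cool. But tolerance of a temperature can depend on the medium, and if the combination is lethal, extra replicates and extra days buy nothing. Following this draft, I would reach my booking with plenty of sisters and no mutants, however many tetrads I pulled. Rich overnight cultures would also make any mutants obtained elsewhere sicker, so I'd partly be measuring that damage.

So the medium has to be settled before the calendar. W303 hof1Δ spores don't survive on YPD at 25°C, but most do on synthetic glucose medium, though the reason isn't known. I'll dissect onto nonselective synthetic complete plates with 2% glucose and all five supplements that W303 requires. Twenty tetrads should comfortably let me take one mutant and one sister from each of twelve. I'll allow up to a week at 25°C, judging by growth, and check that mutants are nearly as numerous as wild types. With scoring and slow liquid growth to follow, a provisional booking two weeks after dissection seems sensible. Both genotypes will stay in synthetic medium at 25°C from the needle to the slide.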